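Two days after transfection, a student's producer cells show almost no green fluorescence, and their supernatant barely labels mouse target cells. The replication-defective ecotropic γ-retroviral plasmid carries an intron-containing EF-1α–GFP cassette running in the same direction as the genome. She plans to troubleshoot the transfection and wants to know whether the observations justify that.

Calling these dark producers normal would overlook a probable delivery failure. Darkness is expected when an inverted cassette contains an intron-borne terminator that prevents double-stranded RNA, the same design in which Nodamura B2 can reduce yield. Her cassette runs forward, so that reasoning does not apply. Delivered plasmid should produce both GFP and vector genomes, and losing both points to poor transfection. She should proceed as planned, checking cell health, DNA quality and reagent, then repeating beside a trusted GFP plasmid and titering again once the producers glow.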